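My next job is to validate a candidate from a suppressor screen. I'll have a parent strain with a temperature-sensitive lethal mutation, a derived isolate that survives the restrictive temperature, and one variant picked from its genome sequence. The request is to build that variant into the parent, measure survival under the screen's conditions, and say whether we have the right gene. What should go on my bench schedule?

Clear rescue under the screen's conditions would finish the job. Poor rescue wouldn't, because a real suppressor can appear almost inactive there when rebuilt. That knowledge comes from one C. elegans allele, so I need to check whether it applies to ours.

I'll schedule a slightly milder temperature too. Half a degree cooler reveals rescue in the worm case, which gives me a starting value. I'll verify the temperatures at the plates and run the unedited parent at each, since milder conditions might improve its survival anyway. Its surviving fraction is my baseline, unless the variant is harmful alone, in which case I'll use the product of the two single mutants' fractions.

I'll also allow for reverting the variant in the original isolate and comparing that with the unreverted isolate at the screen's temperature. This tells me whether the isolate needs it.

If rescue is clear only when cooler, I'll report a partial suppressor. If neither temperature shows rescue, I'll keep the gene provided that reversion eliminates or clearly lessens rescue, and otherwise pick another candidate.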